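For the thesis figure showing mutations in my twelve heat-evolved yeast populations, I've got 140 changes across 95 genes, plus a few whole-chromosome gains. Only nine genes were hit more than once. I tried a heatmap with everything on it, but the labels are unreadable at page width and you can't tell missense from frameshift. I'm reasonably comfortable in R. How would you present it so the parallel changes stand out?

I'd make an oncoprint-style grid showing only the nine recurrent genes, with the twelve populations as columns. Parallel changes then read as well-filled rows, and the 86 genes hit once can go in a supplementary table.

1. Order genes by the number of independent populations hit, with the most frequent on top. Sort populations so that those sharing mutations sit together.
2. Colour cells by mutation class, using three or four Okabe-Ito colours for missense, nonsense, frameshift and other, against pale grey for no mutation. Add a symbol to truncating changes so that they survive greyscale printing, and split cells that contain two classes.
3. Add a small bar on the right showing populations hit out of twelve. Two mutations in one population count once here.
4. Put chromosome gains in a separate block below, with one row per affected chromosome and its own colour. They affect many genes at once, but their recurrence belongs in the same picture.
5. Add a bar above each column for total mutations, including the single hits. This accounts for all 140 changes and exposes any unusually mutated population.

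ComplexHeatmap's oncoPrint() handles multiple classes per cell and marginal bars. Supply the totals yourself with anno_barplot(), because the default counts only the displayed genes, and keep empty columns so that all twelve populations appear. If you prefer ggplot2, use geom_tile() with patchwork, filling in absent combinations with tidyr::complete().

Export a PDF at its final size, about 16 by 10 cm, with 8 or 9 point text and italic gene names, so that nothing shrinks on insertion. State your allele frequency cutoff in the legend. If several genes share a pathway, group their rows, and if one has many hits, add a lollipop plot of their positions.

Before calling anything parallel, check identical nucleotide changes against the ancestor's reads, since those may have been present in the starting culture.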